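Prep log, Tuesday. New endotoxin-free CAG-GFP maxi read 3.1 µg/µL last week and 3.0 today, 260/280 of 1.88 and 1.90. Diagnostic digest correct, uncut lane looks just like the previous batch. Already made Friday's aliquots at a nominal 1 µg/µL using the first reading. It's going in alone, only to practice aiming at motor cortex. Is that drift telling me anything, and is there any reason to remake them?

No, the drift isn't telling me anything, and there's no reason to remake the aliquots. Going from 3.1 to 3.0 µg/µL is a change of about 3%, which is ordinary variation from blanking, sampling a viscous stock and rounding. The ratios of 1.88 and 1.90 are effectively identical and both right for clean plasmid. The correct digest and unchanged uncut lane are better evidence that the DNA is intact than either absorbance reading.

If today's number is the true one, my aliquots are at 0.97 µg/µL. CAG-GFP labels well at roughly 0.5 to 2 µg/µL, and differences in injected volume and electrode contact between embryos will dwarf that shortfall. With one plasmid going in for aiming practice, I have no ratio or dose comparison to protect either. I'll record the stock as about 3.0 µg/µL and skip any further readings.

The aliquots can wait at 4 °C until Friday, or stay at −20 °C if already frozen. On the day, I'll bring one to room temperature, add Fast Green to about 0.05% if it isn't already in, and spin it briefly before loading from the top so that particles don't block the needle.

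My effort is better spent noting each embryo's position, the injected side, how well the ventricle filled and the angle of the positive paddle. If I collect before birth, while uterine position still identifies each embryo, I can match every GFP patch to what I did and see which angle hits motor cortex.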